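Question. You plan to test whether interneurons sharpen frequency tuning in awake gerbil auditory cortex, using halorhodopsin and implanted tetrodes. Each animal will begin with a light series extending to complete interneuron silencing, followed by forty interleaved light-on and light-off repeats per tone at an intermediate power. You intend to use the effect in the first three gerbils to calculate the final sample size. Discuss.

Model answer. Each pilot animal receives an extreme exposure before it is measured. Preparatory steps that exceed a tissue's tolerance can use up its healthy period before data collection starts. For example, cerebellar interneurons near an injection of calcium-indicator vector can degenerate, for unknown reasons, during the usual three-week wait for expression.

Here the suspect step is the light series. In mice, strong interneuron silencing can extinguish sound responses and leave cortex irreversibly bursty. Both trial types would then come from an altered circuit, probably reducing their difference. The calculation could demand too many gerbils or suggest abandoning the project, and extra repeats would not remove the bias.

The risk is unquantified and findings with bright light vary among laboratories, so the pilot must check it in gerbils. Record spontaneous and tone-evoked activity before any illumination. Replace the series with brief pulses in silence, increasing from dim and stopping at the first clear rise in spontaneous firing. Use firing as the guide, because brightness does not specify suppression; the mouse range of 25–100% is a starting point. Recheck light-off rates, burstiness and responses after calibration and at the end, and calculate sample size only from animals whose original state survived.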